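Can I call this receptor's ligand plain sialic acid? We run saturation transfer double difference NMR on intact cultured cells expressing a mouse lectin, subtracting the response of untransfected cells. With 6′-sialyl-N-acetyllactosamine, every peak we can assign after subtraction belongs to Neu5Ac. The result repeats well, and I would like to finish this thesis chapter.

**Best answer:** Not yet. On cells, as with purified protein, you see only nonexchangeable protons near the receptor. Galactose can make essential contacts through hydroxyls and positions with overlapping resonances while its resolved protons show nothing. Subtraction cannot recover those contacts.

Run your glycan, its 3′ isomer and 2-O-methyl-α-Neu5Ac at equal concentrations on the same cell batch. If all three respond, sialic acid suffices. If only yours does, galactose and its linkage probably matter. Describe any negative as no detectable binding at that concentration, and check it by competition.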